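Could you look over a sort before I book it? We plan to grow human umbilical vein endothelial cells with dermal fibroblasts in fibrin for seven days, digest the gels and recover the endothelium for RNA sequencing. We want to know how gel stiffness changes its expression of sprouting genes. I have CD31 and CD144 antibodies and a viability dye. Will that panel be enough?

Yes, sort the live CD31+ CD144+ cells.

Those two markers fall short when someone wants endocardium from a human iPSC valve differentiation. There, the double-positive pool can be split by LEPR and CLDN5, whose RNAs mark endocardium and vessels respectively in fetal heart. The gate to try in that case is LEPR+ CLDN5−, with identity confirmed by other genes. All of your endothelium comes from umbilical vein, so there is no endocardium to separate. You only need to remove fibroblasts, and your panel does that.

1. Digest soft and stiff gels in the same way, and filter to obtain single cells.
2. Stain for CD31 and CD144, and add the viability dye.
3. Gate live singlets, then place the marker boundaries with fluorescence-minus-one controls.
4. Collect the whole double-positive population, and rerun a small aliquot to check purity.
5. Lyse the rest promptly for RNA.

Excluding CLDN5+ cells here would discard vein endothelium that you want to measure. Book the sort with the panel you have.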